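After three weeks at about 11°C in short days, few young female fruit flies of a standard strain have yolk in their ovaries. Leave them there for several more weeks and many do. The arrest probably loosens, although the incubator is as cold as ever.

Cultured cells offer a related surprise. Sudden chemical stress produces clear molecular alarm signals, but the mild, unending stress of a missing gene may leave the same markers unchanged, possibly through adaptation. In both systems, a condition can persist without the effect expected of it.

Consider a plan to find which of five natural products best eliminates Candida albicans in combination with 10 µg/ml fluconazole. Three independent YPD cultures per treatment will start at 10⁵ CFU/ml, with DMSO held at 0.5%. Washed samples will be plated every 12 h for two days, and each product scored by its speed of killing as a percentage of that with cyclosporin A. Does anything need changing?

The design treats the continued presence of a treatment as a guarantee of continued action. When a response bottoms out and reverses, observations that stop early record mainly the descent. The drug pair is the cold incubator, and stopping at two days may be like dissecting the last fly at three weeks. Cyclosporin A resembles the sudden chemical stress, a convincing control for acute effects only. Products with short-lived action could therefore score as well as the best.

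The timing has to come from knowledge of this yeast, and the mechanism is unknown. Cultures given fluconazole and cyclosporin A are much reduced at 24 h but growing by 72 h. With brefeldin A as partner, the early kill is similar and counts finish at or below about 10 cells/ml.

Add a third day, and include fluconazole plus 15 µg/ml brefeldin A. Score each product by log reduction from 0 to 72 h, treating any that finish below detection as tied.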